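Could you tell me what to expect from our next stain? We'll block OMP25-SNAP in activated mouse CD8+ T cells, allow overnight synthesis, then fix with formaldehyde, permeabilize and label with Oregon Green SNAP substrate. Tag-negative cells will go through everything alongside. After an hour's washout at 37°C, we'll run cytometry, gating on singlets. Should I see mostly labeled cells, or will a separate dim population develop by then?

People usually fret about dye sticking nonspecifically, but your tag-negative cells will show how much does.

My eye went to the delay between marking a pool and measuring it. If some cells dispose of the marked material faster during such a gap, they seem to have made less. Living activated CD8+ T cells do exactly this: nearly all label, then a subset loses its green signal through autophagy within 30 minutes to two hours. With those, you would read straight after washing and check any warm rest with bafilomycin A.

That loss requires working membrane traffic and acidic lysosomes. Your cells will be fixed and permeabilized before they meet the dye, so they have neither.

Expect mostly labeled cells, reflecting the new protein present at fixation, with no dim population developing through autophagy during the wash. Keep your hour at 37°C, subtract the tag-negative background, and acquire as planned.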